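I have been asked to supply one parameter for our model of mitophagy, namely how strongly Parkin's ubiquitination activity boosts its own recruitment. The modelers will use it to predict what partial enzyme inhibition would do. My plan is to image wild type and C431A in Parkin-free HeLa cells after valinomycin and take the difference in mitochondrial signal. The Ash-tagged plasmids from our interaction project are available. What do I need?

I need C431A to represent recruitment without feedback, and the Ash version won't. Like GST, Ash lets the dead enzyme pile up through its phospho-ubiquitin binding site, presumably by self-associating. My difference would shrink, and the model would underrate the effect of inhibition. Those plasmids belong with Azami-Green-tagged E2s, where the inactive fusion traps brief binding.

EGFP and HA alone preserve the shortfall I want to measure. I'll build the EGFP pair, compare similarly expressing cells after 3 hours of 10 μM valinomycin, subtract each DMSO baseline, and give the modelers that difference.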